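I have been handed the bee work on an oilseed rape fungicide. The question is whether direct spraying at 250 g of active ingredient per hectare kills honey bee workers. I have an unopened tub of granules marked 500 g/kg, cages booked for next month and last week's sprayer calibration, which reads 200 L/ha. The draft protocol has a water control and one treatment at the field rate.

Suppose the bees all survive. Could I say they had tolerated 250 g/ha? Only if the tub really holds 500 g/kg, and nothing in the draft checks that. Calibration tells me about liquid volume alone. A pack can be as much as a quarter short, in which case I would be clearing the field rate after testing about 190 g/ha. It could also be overstrength, so I cannot guess a correction.

First, then, I will send three representative portions for validated chromatography against a certified standard, and look at recovery and replicate agreement. For one litre, the grams to weigh will be 1000 × 250 ÷ (200 × measured g/kg).

Dispersed granules can settle, so I also want the stirred mixture sampled at loading and analysed. I will weigh freshly sprayed discs before, midway and afterwards, taking 1 µL/cm² as 100 L/ha.

The rate I report will be measured g/L times measured L/ha. If that falls short of 250, survival has not answered the question and I need to spray again.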